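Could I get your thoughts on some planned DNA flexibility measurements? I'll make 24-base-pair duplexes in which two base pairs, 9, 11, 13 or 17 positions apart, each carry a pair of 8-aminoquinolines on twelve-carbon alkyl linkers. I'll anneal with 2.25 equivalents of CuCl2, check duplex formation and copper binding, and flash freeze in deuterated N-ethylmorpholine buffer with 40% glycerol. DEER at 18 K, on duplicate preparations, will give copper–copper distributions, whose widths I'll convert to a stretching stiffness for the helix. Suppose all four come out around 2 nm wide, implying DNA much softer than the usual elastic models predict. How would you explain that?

DEER measures the separation of the copper ions, so converting its width into helix stiffness requires each copper to stay nearly fixed relative to the DNA. The question is how label motion compares with the stretching being sought.

The four spacings correspond to about 3.1, 3.7, 4.4 and 5.8 nm along the helix. For an elastic rod, the length variance is kT times length divided by the stretch modulus. A conventional modulus near 1,000 pN gives rough standard deviations of 0.11 to 0.15 nm, or full widths at half maximum of about 0.3 nm.

A twelve-carbon linker extends roughly 1.5 nm and has many rotatable bonds. Even with two tethers holding each complex, the copper could lie in a groove, against the backbone or out in solvent, and freezing traps that range of positions. A positional standard deviation of roughly 0.6 nm per copper along the measured direction would produce the entire 2 nm width. That is plausible for these linkers, and would leave ordinary stretching contributing only a few percent of the variance. Confirming duplex formation and copper binding does not establish that the copper is held rigidly.

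The spacing series supports this interpretation. Independent stretching of base steps would nearly double the variance between 9 and 17 steps, widening the distribution by about 40%, and cooperative stretching would widen it more. A constant width points to a contribution from the labels. Short dipolar traces could also broaden the longest distance, but would explain the shortest much less readily.

The broad distributions therefore most likely reflect the flexible linkers and provide no evidence for unusually soft DNA. They should not be converted to a stiffness, and subtracting such a dominant label contribution would be unreliable. The measurement needs chelators attached directly to the backbone and stacked within the helix, or other rigid spin labels, with stiffness estimated from how variance grows with separation.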